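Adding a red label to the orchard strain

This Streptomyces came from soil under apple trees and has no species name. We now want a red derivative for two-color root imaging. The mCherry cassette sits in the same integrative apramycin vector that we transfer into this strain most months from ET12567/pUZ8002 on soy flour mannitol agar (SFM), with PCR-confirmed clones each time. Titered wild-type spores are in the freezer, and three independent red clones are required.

A hasty plan would treat this unnamed soil strain as untested and spend weeks on conditions already settled. When a recipient has no mating history, SFM may yield nothing, so casein starch agar and a methylating donor belong in the first attempt. This recipient regularly accepts the same backbone from our usual donor on SFM. A different reporter gives no reason to reopen those choices, so follow the routine.

1. Pour SFM with 10 mM MgCl₂, because it is proven for this strain.
2. Grow ET12567/pUZ8002 carrying the new construct under selection to mid-exponential phase. Wash twice in plain broth so that residual antibiotics do not harm the recipient.
3. Warm the spores to 50 °C for ten minutes and leave them in broth at 37 °C for two hours, which encourages germination.
4. Spread about 10⁸ spores with 10⁷–10⁸ donor cells. Set up separate matings so that the three clones are independent, and add one with a plasmid-free donor to check the selection.
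5. Leave the plates at 30 °C for 14–20 hours to allow transfer. Apply nalidixic acid and apramycin at the strain's usual doses to stop the donor and unmodified recipients.
6. Pick colonies at the customary time, provided the control has none. Purify them on selective agar to remove surviving E. coli.
7. Amplify the left and right junctions and test for loss of the unoccupied attachment site, which together establish correct insertion.
8. View each clone and the parent at identical microscope settings, since native hyphal fluorescence can resemble a weak signal. Freeze spores from three verified clones.

Should this mating unexpectedly fail, repeat it beside a previously successful plasmid. That will distinguish a problem with the new construct from one with the spores or plates.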